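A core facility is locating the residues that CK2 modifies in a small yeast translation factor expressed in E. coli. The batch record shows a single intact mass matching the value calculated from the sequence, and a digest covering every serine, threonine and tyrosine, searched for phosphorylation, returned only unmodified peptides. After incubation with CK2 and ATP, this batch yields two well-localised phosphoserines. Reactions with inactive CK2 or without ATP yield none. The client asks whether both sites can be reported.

**1. Under what circumstances would a site list overstate what a kinase had done?**

This happens when the substrate enters the reaction already phosphorylated. Bacterial kinases can modify a foreign protein during expression, even one with no kinase domain, and a spectrum does not reveal which enzyme was responsible. In that case, only sites that appear or increase relative to the starting material count.

**2. Which detail settles the matter for this sample?**

The batch record settles it. The intact protein had its calculated mass, with no additions of about 80 Da, and every candidate residue was seen unmodified. This very preparation therefore began with no detectable phosphate. There is nothing to subtract and no reason to dephosphorylate it.

**3. What should the facility do?**

It should report both serines as CK2 sites in vitro, with the usual localisation scores, coverage and negative controls. The client can confirm them in the normal way, by changing each to alanine and checking that incorporation falls. Their use in living yeast remains a separate question.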